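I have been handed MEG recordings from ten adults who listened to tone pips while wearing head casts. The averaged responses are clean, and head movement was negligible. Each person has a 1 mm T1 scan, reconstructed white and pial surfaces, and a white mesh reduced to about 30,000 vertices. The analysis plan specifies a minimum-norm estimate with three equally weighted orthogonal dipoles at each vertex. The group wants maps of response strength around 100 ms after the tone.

These signals arise when many aligned pyramidal cells are active together, producing a net current along the cortical columns. The field at the sensors depends on both the position and the direction of that current.

Direction needs care when the inversion fixes one dipole per vertex from anatomy, because columns need not cross the white boundary at right angles. With recordings this clean, I would then point each dipole from its white vertex to the matching pial vertex, a change of roughly 25°. Restoring full-resolution normals would turn it only about 10°, short of the roughly 15° that MEG can resolve.

But this plan has three equally weighted dipoles at each vertex. Together they can represent any direction, and rotating the three axes changes neither the fit nor the length of the estimated current vector. The mesh imposes no direction, so I have none to correct. I will go ahead as usual.

1. I will exclude bad channels and trials, correct the baseline, and average.
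2. I will estimate the noise covariance from the prestimulus periods.
3. I will co-register the sensors to the T1 scan and inspect the alignment.
4. I will build a single-shell head model and compute three lead-field columns per white vertex.
5. I will whiten the data y and lead fields L, then compute j = Lᵀ(LLᵀ + λI)⁻¹y, setting the regularization λ to suit the signal-to-noise ratio. If I add depth weighting, all three components at a vertex will share one weight.
6. I will take √(jx² + jy² + jz²) at each vertex and average it over a predefined window around 100 ms.
7. I will inspect the sensor residuals and register the maps to a common surface for the group summary.

The reduced white mesh only has to supply positions, and it can do that as it stands.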